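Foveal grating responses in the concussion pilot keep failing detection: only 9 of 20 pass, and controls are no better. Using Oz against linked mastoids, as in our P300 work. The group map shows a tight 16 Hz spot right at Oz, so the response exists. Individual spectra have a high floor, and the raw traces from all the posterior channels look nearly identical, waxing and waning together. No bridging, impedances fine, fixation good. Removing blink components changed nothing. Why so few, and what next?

Your montage is the likeliest problem. Linked mastoids suit a broad P300, but here they leave a small, focal response sitting on noise shared across the back of the head. Group averaging reveals the spot, while individuals fail because their floor is high.

Reanalyse the existing recordings as Oz minus the mean of its neighbours, such as O1, O2, POz and Iz if you have it. Including Oz in that mean only rescales the result. Repair bad channels first, since each weighs heavily in so small a reference. This local Laplacian cancels shared activity while keeping much of a tight peak, whereas a whole-head average would leave most of the posterior background in place. If those neighbours carry too much response, try PO7, PO8 and Pz instead. Amplitude will fall, so judge it by signal-to-noise ratio.

There are three contributors to tell apart:

1. Widespread alpha and related activity best fit the waxing and waning. Look for a large 8 to 12 Hz peak with a shoulder or harmonic reaching 16 Hz. The Laplacian should help, as will short blocks and breaks to keep people alert.

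2. Noise at the mastoids, usually from neck or jaw muscles, gets copied into every channel. Suspect this if the bursts are broadband, appear frontally too and disappear with a Cz reference. A local derivation removes it, and better head support reduces it at source.

3. The analysis may be admitting too much noise. If the floor stays high, average phase-aligned trials before taking the spectrum, using windows of about ten seconds that contain a whole number of cycles.

Compare montages with one fixed test, such as an F test of power at 16 Hz against ten bins on each side, and check false positives at unstimulated frequencies. Choose the montage blind to group, then fix it for everyone.

If many still fail, try an individual spatial filter such as rhythmic entrainment source separation, fitted and tested on separate trials. Only then would I enlarge the grating or record longer, since doubling amplitude signal-to-noise takes four times the data. Keep people who fail detection in the group amplitude analysis, because excluding them could hide a concussion effect.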